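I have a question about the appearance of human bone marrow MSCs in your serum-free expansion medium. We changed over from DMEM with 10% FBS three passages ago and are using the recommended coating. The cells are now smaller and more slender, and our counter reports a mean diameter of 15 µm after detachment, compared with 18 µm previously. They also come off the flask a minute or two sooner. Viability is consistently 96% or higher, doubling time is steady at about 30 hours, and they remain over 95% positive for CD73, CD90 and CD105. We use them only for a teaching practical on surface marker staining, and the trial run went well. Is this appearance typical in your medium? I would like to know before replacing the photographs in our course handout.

Yes, this appearance is typical of marrow MSCs in serum-free expansion medium, and you can go ahead and replace the photographs. The cells are commonly smaller and more spindle-shaped than in 10% FBS, where they tend to spread and flatten, and a change from 18 to 15 µm is consistent with that. Earlier detachment is also expected, because they are less spread and there is no residual serum to slow the enzyme. Your viability, steady doubling time and marker results all indicate a healthy culture that suits your practical.

For the handout, take phase-contrast images with a scale bar at low density and at 70 to 80% confluence, so students can recognise both individual cells and a flask ready to harvest. Note the medium, coating and passage in the caption. One of the old FBS photographs would make a useful comparison, since textbooks often show the flatter form.

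It is also worth updating the detachment time in the protocol. If the handout includes flow cytometry plots, use those from your trial run, as the smaller cells may sit a little lower on forward scatter.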